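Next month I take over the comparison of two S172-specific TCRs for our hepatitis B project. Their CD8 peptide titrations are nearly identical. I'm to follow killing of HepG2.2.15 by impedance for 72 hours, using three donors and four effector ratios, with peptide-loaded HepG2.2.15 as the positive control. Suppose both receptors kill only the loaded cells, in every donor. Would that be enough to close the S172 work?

Donors and ratios vary, but the source of processed antigen never does. Agreement among repeats can't expose a limitation built into all of them. And a control that supplies the finished product can't test whether the cell makes enough unaided.

Loaded cells dying would tell me that HLA-A2 is there and the T cells can kill. It would leave natural S172 display unmeasured, so I might close the project on a false negative. This line is known to allow that, albeit for very few receptors: an S172 TCR can spare it yet kill infected HepaRG carrying HLA-A2. Too little envelope for a middling avidity is plausible, though the HepG2 background could contribute.

So no, one line's survival wouldn't condemn either TCR. My first plate needs a higher antigen level and an unrelated background. I'll get HepG2-SML for the former and HLA-A2 HeLa transfected with full-length S for the latter, each with an antigen-negative partner, and collect supernatants for IFN-γ. If one receptor responds specifically where the other fails, I can drop the failure. If neither responds anywhere, I'll raise expression and change background again. Any finalist then goes on to confirmation on infected liver cells.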